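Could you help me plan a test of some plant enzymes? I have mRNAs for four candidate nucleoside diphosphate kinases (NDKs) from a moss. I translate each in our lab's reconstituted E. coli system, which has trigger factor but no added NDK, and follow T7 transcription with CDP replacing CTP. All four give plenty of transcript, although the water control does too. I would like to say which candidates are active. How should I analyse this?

Most people would subtract the water control, but if bacterial NDK in your reagents already supplies enough CTP, active and inactive candidates will look the same. Rebuild the mixture before judging them.

Start by removing trigger factor from the recipe. Preparations of this chaperone can hold substantial NDK activity even after rigorous repurification, and you can translate without it. Should a moss protein need it to fold, add only a batch you have shown to be clean.

Next, give your other tagged proteins, including the polymerase, two affinity purifications, trying high salt and nonionic detergent washes. Wash the ribosomes twice in buffer with 0.33 M KCl and 1% Triton X-100, and return them to low salt. Support for these washes is limited to one laboratory, so track each stock by ATP formation from ADP and CTP, alongside a control lacking CTP.

Retest the candidates once E. coli NDK mRNA clearly outperforms water. You will probably make less protein, so save some original mix to check expression, and treat negative candidates cautiously.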